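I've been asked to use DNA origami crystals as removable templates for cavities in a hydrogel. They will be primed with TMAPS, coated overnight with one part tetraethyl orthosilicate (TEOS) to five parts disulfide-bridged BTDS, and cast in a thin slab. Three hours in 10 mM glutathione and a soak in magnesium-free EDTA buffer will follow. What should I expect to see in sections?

My first estimate is empty cavities, since BTDS brings about 91% of the blend's silicon. But that describes what goes into the tube, and the ingredients must compete for a place on the surface. In such a race, a scarce, fast reactant may set the product's properties, probably by linking up before its bulky rival has contributed much.

TEOS could thus wrap my templates in silica with no disulfides to cut. I should be prepared for intact crystals, which I might wrongly blame on poor diffusion through the gel. Results differ between labs, so I'll check on loose crystals.

Since even a minority of TEOS can keep the coating from dissolving, I'll also make a batch with BTDS replacing it entirely, at a high dose because growth is slow. For 40 µL of primed crystals at 30 nM monomers, that means 1.9 µL undiluted, stepwise warming from 4°C to room temperature over eight hours, and overnight shaking. I'll cast only a batch that survives EDTA alone and falls apart when glutathione comes first.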